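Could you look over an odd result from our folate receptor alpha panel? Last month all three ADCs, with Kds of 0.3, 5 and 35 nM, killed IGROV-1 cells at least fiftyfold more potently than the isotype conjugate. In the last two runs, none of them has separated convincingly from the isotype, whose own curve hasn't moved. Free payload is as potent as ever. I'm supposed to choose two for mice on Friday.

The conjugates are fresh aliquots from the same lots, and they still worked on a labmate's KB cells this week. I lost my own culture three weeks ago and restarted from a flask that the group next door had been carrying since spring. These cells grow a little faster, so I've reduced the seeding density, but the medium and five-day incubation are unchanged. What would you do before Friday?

My best bet is that the replacement cells have little folate receptor alpha, either because they've drifted or because they aren't IGROV-1. The KB result clears your conjugates, and unchanged isotype and free payload curves show that only targeted delivery has gone. Faster growth also points to a different population.

Here's what I'd do:

1. Run flow today on the new cells, with KB as the positive control, an isotype stain and ideally a negative line. Use a validated antibody or your tightest binder. Uniformly low staining suggests loss or the wrong line, while two populations suggest a mixed culture.

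2. Send cells for STR profiling and test for mycoplasma. Quarantine the culture and let the neighbors know, but don't hold up Friday for the STR result.

3. Thaw an early-passage, authenticated IGROV-1 vial, or order one now. Confirm expression and freeze a bank. Don't implant the borrowed cells, and check any mice already carrying them before dosing.

4. If expression is normal, compare internalization with KB and repeat the assay at both seeding densities. Density is a less likely explanation, given that your control curves haven't moved. A five-day assay may miss Friday, but you don't need it to choose.

Make the choice from last month's data, supported by KB, and set aside the last two runs. Assuming comparable DAR and monomer content, I'd take the 5 and 35 nM ADCs. Both showed at least fiftyfold specificity, and the 0.3 nM binder is the most likely to be trapped around vessels in a high-expressing tumor at a low dose. I'd take 0.3 and 5 nM instead if your model has low expression or you plan near-saturating doses.

If good IGROV-1 cells won't be ready for implantation, either delay or use KB xenografts, remembering that KB is a HeLa derivative with very high receptor levels, so it tests targeting without modeling ovarian cancer.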